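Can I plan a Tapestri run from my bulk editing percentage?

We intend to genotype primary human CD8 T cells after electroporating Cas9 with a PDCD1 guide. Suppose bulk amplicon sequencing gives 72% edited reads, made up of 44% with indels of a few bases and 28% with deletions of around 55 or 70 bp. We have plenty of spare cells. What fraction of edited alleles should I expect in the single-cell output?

Run one edited pool through both assays before committing, and pencil in 44% until you have the result.

The reason is your large share of long deletions. At a PDCD1 site with that kind of profile in primary human T cells, Tapestri reports substantially less editing than bulk sequencing of the same population. The gap can reach roughly 25 percentage points, and deletions over about 40 bp are scarcer in the single-cell data. That applies to one guide and amplicon design, so yours needs its own comparison.

1. Split a single pool between bulk sequencing and a small Tapestri pilot, with replicates so that you can judge scatter.
2. Make an indel-length histogram for each assay. Divide each bin by all alleles, including unedited ones. Dividing by edited alleles alone would make small indels look inflated whenever long deletions are scarce.
3. Overlay the histograms separately for every target. Agreement elsewhere on a panel does not vouch for this site.
4. Look for a single-cell deficit that is confined to long deletions and exceeds replicate scatter. If you find one, size the main run from the pilot's single-cell rate. If the histograms match, 72% is a reasonable planning figure.
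5. If the site is affected and you need those deletions counted, try a redesigned amplicon, then repeat the comparison to see whether it helped.

Sequencing extra cells buys more edited calls, but the percentage gap stays. Missed alleles can also distort whether a cell is called as edited on one copy or both, and a low single-cell rate alone would not prove that your electroporation went badly.

The 44% is simply your small-indel reads over all bulk reads. It is uncalibrated and assumes every long deletion is missed, so it may oversize the run. Put it in the draft budget and swap in the measured rate when the pilot comes back.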